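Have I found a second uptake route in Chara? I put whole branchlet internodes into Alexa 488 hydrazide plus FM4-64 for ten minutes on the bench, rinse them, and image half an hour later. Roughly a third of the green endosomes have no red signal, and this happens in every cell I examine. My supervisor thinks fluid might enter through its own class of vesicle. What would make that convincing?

An endocytic vesicle samples whichever dyes are at the plasma membrane when it forms. Yours must first cross a wall, which probably holds them back unequally according to charge and size. Vesicles made while only one is plentiful will look single-labelled. That would happen in every cell, so consistency cannot establish a second route.

Let both dyes arrive before uptake begins. After ten minutes of chilling, keep the cells on ice for 45 minutes in 2 mM Alexa 488 hydrazide mixed with 10 µM FM4-64. Adding either one only at warming defeats the purpose. Rinse in ice-cold medium for ten minutes initially, and verify that the cytoplasm has no puncta. Then allow about 40 minutes at room temperature, giving bench-loaded controls an identical chase.

In each cell, divide green-and-red puncta by all green puncta. If cold loading lifts this to around nine in ten or better, report a probable staining or detection effect. If it does not, prolong loading until overlap stops improving and test your detection limits. Evidence for the wall mechanism is limited, which makes your own comparison important.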